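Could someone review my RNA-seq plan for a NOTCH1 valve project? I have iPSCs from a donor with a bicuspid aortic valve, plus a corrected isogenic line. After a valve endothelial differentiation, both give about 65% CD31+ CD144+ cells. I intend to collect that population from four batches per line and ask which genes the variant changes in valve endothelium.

Best answer: Cultures like yours arise from progenitors that take more than one endothelial fate, even under a valve protocol. Endocardial and vascular cells both display CD31 and CD144, so your libraries would contain both. If your lines make different proportions of vascular cells, that difference will look like gene regulation by NOTCH1.

Split the population while it is alive, using LEPR for endocardium, including valve, and CLDN5 for vascular endothelium. Do not use NPR3 as the positive marker. It labels chamber endocardium and would leave your valve cells behind.

1. Obtain antibodies against extracellular epitopes and test them on unfixed cells, including known vascular endothelium. Many CLDN5 antibodies recognize the cytoplasmic tail, so every intact cell would appear negative and pass your gate.
2. Stain for viability, CD144, LEPR and CLDN5. You can drop CD31 after confirming that all CD144+ cells carry it.
3. Select live singlets and then CD144+ events. Display LEPR against CLDN5, placing each threshold with a fluorescence-minus-one control.
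4. Collect LEPR+ CLDN5− cells for your main comparison, and save CLDN5+ cells as a matched vascular sample. Record their proportions for every batch of each line. If LEPR is too dim, take CD144+ CLDN5− cells and confirm LEPR enrichment afterwards.
5. Run qPCR before making libraries. Expect CDH5 in both fractions, with more LEPR and far less CLDN5 in the endocardial one. For independent evidence, check that ADGRG6, ART4 and TMEM108 favor that fraction, while PDGFB, A2M and PREX2 favor the other. Low NPR3 is compatible with valve identity.

Experience with this sort is limited, and its purity has not been confirmed across the transcriptome, so pilot both lines. If it fails, look for other surface markers in human fetal single-cell data, keeping valve, chamber and vascular clusters apart. The product is fetal-like and can include chamber cells, so report it as endocardial-enriched until you have benchmarked it against primary valve cells.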